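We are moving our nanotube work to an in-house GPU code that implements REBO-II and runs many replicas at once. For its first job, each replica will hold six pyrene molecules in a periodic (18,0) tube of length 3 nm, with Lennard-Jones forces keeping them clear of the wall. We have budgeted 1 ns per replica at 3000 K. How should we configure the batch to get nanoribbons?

Most people would first add heat or greatly soften the C–H bonds, because bound hydrogen stalls fusion. In practice more heat destabilizes the tube, and even slightly excessive softening can give clumps or cages, perhaps because edges lose their hydrogen caps. Your code uses the same potential, so the same slim margin applies. Increase the attractive C–H exponent alone, from 1.4344 to 1.54 Å⁻¹. Have each replica report its hexagon count and mean guest distance from the best-fit plane. Then step by 0.01, upward for lingering hydrogen-rich fragments and downward for clumped or curled products.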